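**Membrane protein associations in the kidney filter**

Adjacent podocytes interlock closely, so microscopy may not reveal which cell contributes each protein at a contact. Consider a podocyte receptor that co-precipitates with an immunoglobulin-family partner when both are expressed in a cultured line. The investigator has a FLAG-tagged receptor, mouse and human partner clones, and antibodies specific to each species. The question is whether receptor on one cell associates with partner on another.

It is tempting to put each protein in its own population and mix the cells. However, the receptor may need partner in its own membrane before it can engage a second copy across the gap. Separation then produces a false negative that survives both replication and crosslinking. The design must include receptor cells that also carry partner, while keeping the neighbour's copy recognisable.

1. Check expression in the tissue, including low levels, and look for endogenous partner in the host line. Shared expression or a self-associating partner makes the requirement more plausible.
2. Reserve the human partner for neighbours. Never transfect it into receptor cells.
3. Prepare the following cultures, matching receptor and human partner levels.

| Culture | First population | Second population |
|---|---|---|
| Simple test | Receptor | Human partner |
| Supplemented test | Receptor + mouse partner | Human partner |
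| Background control | Mouse partner | Human partner |
| Antibody control | Receptor + mouse partner | Empty vector |

4. About 24 hours after transfection, trypsinize and combine the populations. Culture them for another 48 hours.
5. Also grow the supplemented test's populations apart, lyse them and pool the extracts.
6. Precipitate FLAG. Blot inputs and precipitates for receptor and both partners.
7. Divide the human partner signal by recovered receptor. The mouse signal cannot answer the question, because it may come from the same cell or an adjacent one.

A positive must exceed the antibody control and pooled extracts, with a clean background control. If only the supplemented test is positive, the result supports an intercellular complex requiring partner in the receptor's cell. If both tests are positive, added partner is dispensable. If neither is, association went undetected under these conditions.

The evidence for this dependence is qualitative and narrow, so run both tests for each new pair. Recovery demonstrates neither direct binding nor a role in the kidney, since one partner molecule may simply tether the other.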